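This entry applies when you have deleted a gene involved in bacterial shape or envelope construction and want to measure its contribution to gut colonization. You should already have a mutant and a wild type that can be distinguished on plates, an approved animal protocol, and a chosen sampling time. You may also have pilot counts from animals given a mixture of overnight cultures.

1. Photograph both strains, growing and stationary, in the dosing medium. Abnormal length, width, or branching can disappear when growth ends.

2. Prepare one all-exponential and one all-stationary mixture, using each strain's growth curve, and inspect both. This step matters most, because overnight cells can conceal most of a large defect, and growth in the host may not reveal it.

3. Equalize handling and plated doses, because shape can change viable counts per unit of optical density.

4. Calculate each animal's competitive index (CI) as its output mutant to wild-type ratio divided by its own inoculum's ratio, which corrects for unequal mixing. Compare log(CI) between mixtures to test for phase dependence.

5. Run broth competitions and short bile challenges in each phase to help distinguish general costs from envelope fragility.

6. Label every CI with its phase and sampling time, and identify any untested phase. Concluding that the gene contributes little in your model requires both CIs to be near one.

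How often masking occurs is unknown. The second mixture is less important if shape and stress tolerance are similar across phases.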